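Seeing the protein Stra6 in mouse brain vessels weeks after deleting a vitamin A receptor, you might decide that the receptor hardly matters. In fact, ordinary chow induced the protein beforehand, and it possibly just persists. Deleting the receptor before supplying the vitamin almost abolishes induction.

You might equally blame a protein-producing yeast strain for surviving poorly at near-zero growth. Yet a longer wait in the preceding slow culture can lower survival, for unknown reasons, even when every run has reached nominal steady state.

Both readings overlook a state established before the test began.

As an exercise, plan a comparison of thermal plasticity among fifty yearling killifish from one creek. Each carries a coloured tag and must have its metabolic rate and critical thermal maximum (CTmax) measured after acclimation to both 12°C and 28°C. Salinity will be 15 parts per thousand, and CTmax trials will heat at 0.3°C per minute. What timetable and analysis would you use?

The solution starts from the fact that every second measurement follows another treatment. Standardising the present does not standardise what an organism retains from the past. A warm first phase matches the chow or the prolonged culture, and the cold measurement matches the later assay. Fish with that history would be wrongly scored as less plastic in CTmax and more plastic in metabolism.

Which history lingers has to be learned from the fish. Warm acclimation and testing leave killifish CTmax about 1°C higher and metabolism lower after four cold weeks, probably through slow readjustment, heat hardening or both. Earlier cold does not detectably alter warm values, so counterbalancing leaves half the bias in the mean.

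Give all fish four weeks at 12°C followed by four at 28°C, with extra constant-temperature controls. Calculate warm minus cold for CTmax, and log2(warm/cold) for mass-corrected metabolism. If you must use both orders, extra waiting may help, although it is unreliable in the mice. Try six to eight weeks after cooling, contrast the orders at each temperature, and compare individuals only within their order group.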